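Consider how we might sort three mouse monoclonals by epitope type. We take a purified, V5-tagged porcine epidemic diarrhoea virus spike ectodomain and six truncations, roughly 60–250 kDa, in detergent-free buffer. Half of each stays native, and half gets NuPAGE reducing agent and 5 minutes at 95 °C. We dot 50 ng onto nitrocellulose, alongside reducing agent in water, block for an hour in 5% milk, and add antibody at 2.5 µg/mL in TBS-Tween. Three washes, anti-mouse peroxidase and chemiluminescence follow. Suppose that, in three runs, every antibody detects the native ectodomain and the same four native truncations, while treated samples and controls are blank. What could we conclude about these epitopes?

Let's imagine we call these epitopes conformational and later find that one is linear. Where could we have gone wrong? Our reducing-agent dot shows that the reagent gives no signal, and our native dots show that the antibodies work. Neither tells us that the heated protein reached the membrane and stayed there.

Without detergent, unfolded spike can aggregate or stick to the tube, so some loss is plausible. But nitrocellulose binds denatured protein well, aggregates that we pipette onto it generally stay put, and there is no SDS to interfere with binding. If our native dots are comfortably above background, we would need to lose roughly 90% or more to get a blank, and that would have to happen for five different constructs in all three runs. Aggregation could also bury a linear epitope, but again we would expect weaker dots much more readily than uniformly absent ones.

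Could leftover reducing agent damage the antibodies instead? It is a small, soluble molecule in a tiny spot, and we soak the membrane for an hour in a large volume of milk before any antibody arrives. Very little will remain, so we can set that aside.

We can therefore reasonably conclude that all three antibodies recognise conformation-dependent epitopes that are lost on heating and reduction. Probing duplicate dots with anti-V5 would cheaply confirm retention, and we should expect the treated ones to light up. The epitopes most likely lie within the sequence shared by the four positive truncations, although the two negative constructs could lack the right fold as well as the right residues. Because we heated and reduced together, we cannot say that disulfides specifically are required. Nor does the shared pattern mean that the antibodies bind the same site, which we would examine by competition binding.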